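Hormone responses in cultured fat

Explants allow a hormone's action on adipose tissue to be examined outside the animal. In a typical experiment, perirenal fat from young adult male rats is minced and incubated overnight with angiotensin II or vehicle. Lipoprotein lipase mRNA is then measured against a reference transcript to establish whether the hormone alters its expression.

Harvest from freely fed animals about six hours into a twelve-hour light period. The inhibitory signal passes through phospholipase C β4, whose daily rise probably explains why suppression appears in tissue removed at mid-light or lights-off, yet is undetectable in tissue removed at lights-on or mid-dark. Fasting can abolish the response, but a night's feeding does not guarantee it. A customary morning harvest, two or three hours into the light, lies untested beside an unresponsive time. Because this schedule rests on sparse evidence, verify it locally by comparing lights-on and mid-light harvests.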